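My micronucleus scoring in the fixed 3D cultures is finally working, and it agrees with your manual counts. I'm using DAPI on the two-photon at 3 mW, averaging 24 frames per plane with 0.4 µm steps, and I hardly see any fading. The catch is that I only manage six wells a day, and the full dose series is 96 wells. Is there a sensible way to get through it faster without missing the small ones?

Yes, trade averaging for power. Two-photon signal rises nearly with power squared, so 6 mW with six to eight frames should collect about as many photons in a quarter to a third of the scan time. Fixed DAPI's bleaching tends to rise roughly in step with its signal, so fading per stack should stay similar. That's not certain for your wavelength and mountant, so image a spare field twice and check for under 10% loss and no detector saturation. If it fades, or doubling power doesn't at least triple the signal, try 4.5 mW with ten to twelve frames, since saturating the dye costs more bleaching per photon.

Keep your pixel size, but test 0.8 µm steps by dropping alternate planes from existing stacks and rescoring. If the smallest micronuclei survive, that halves the time again.

Before switching, compare old and new settings blind on the same fields in a control and a high-dose well, alternating which goes first. Then fix the settings and spread doses across days. Around four to six days for the series is realistic if scanning is the bottleneck.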